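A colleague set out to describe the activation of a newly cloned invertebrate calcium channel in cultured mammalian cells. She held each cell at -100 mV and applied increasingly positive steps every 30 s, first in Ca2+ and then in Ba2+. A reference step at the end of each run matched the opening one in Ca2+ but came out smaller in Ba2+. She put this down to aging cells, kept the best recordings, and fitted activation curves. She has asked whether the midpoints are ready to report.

The Ba2+ midpoints should wait. If the available current falls during an ascending run, the most positive steps are underestimated the most, which probably moves the fitted midpoint negative. Selecting the best cells does not remove that bias.

Aging is possible, but a loss confined to Ba2+ also resembles an uncommon behavior of Trichoplax CaV2. In that channel, Ba2+ responses fade over successive pulses even with 60 s rests, and a 50 ms hyperpolarization to -200 mV just before each step stops the fading. She should find out whether her channel behaves similarly.

1. She should record from fresh cells in a bath with Ba2+ as the only charge carrier, repeating a step to +10 mV. This removes both the delay before Ba2+ recording and any anomalous mole fraction effect from leftover Ca2+.
2. She should double the interval to 60 s. If that steadies the current, accumulated inactivation is the likely explanation and longer rests will do.
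3. If the loss continues, she should program a brief baseline at -100 mV, then 50 ms at -200 mV, then an immediate test step, initially 200 ms long. Each sweep should end with 30 s at -100 mV.
4. She should graph peak current by pulse number with and without this prepulse in each ion, watching for rising leak. Success means constant Ba2+ peaks and unaltered Ca2+ peaks.
5. If it succeeds, she should collect new curves from about -50 to +80 mV with the prepulse in every sweep and in both ions, then refit. Cells with around 100 pA in Ca2+ will limit voltage error after the switch.

The mechanism is unexplained and the settings have not been shown to be optimal, so her own controls must establish that they suit this clone. A decline that survives the prepulse, or also turns up in Ca2+, probably has a different origin, such as ordinary rundown.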